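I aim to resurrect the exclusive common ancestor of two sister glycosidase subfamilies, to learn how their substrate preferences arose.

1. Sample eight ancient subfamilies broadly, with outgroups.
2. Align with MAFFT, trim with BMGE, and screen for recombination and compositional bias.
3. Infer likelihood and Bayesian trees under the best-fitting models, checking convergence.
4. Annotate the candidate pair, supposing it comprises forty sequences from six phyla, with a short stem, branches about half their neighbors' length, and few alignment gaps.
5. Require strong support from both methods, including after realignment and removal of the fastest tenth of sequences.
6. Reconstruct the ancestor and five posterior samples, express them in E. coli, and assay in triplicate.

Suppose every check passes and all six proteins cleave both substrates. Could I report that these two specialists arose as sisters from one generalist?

We have two claims to separate: that the reconstructed protein was a generalist, and that it was the ancestor of these two subfamilies alone. The first looks reasonably protected. Few gaps limit alignment trouble, recombination and composition have been screened, and activity across posterior samples argues against a lucky choice at ambiguous residues. All six proteins, however, depend on the same grouping.

Now let's draw that grouping. Two slowly evolving subfamilies sit on a short stem among neighbors with branches twice as long. The faster lineages can accumulate matching substitutions by chance and be drawn toward one another or toward distant outgroups. That leaves the slow pair together, looking alike because both retain ancestral residues. A short stem is just what a modest bias of this kind could create.

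Would our checks catch it? Likelihood and Bayesian methods can agree strongly when they share a model's blind spots, and the best-fitting model may still underestimate convergence at constrained sites. Realignment leaves rates untouched. Removing the fastest tenth of sequences trims extreme tips, but here the contrast involves whole subfamilies, so most of it probably remains. Forty sequences from six phyla help define each subfamily without necessarily resolving the deep split.

The assays cannot settle it either. If the pair are not sisters, our reconstruction may approximate a deeper ancestor that also gave rise to other subfamilies, and that protein could easily cleave both substrates.

I would hold back the sister claim and add one test. We fit site-heterogeneous models to plausible trees that separate the pair, simulate alignments with these unequal rates, and run them through the original pipeline. If it often joins the pair falsely, we report a generalist reconstruction with unresolved branching order. If it rarely does, and the richer models still favor the pair, the claim becomes defensible. I am fairly sure this risk remains open, though the grouping may prove correct.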